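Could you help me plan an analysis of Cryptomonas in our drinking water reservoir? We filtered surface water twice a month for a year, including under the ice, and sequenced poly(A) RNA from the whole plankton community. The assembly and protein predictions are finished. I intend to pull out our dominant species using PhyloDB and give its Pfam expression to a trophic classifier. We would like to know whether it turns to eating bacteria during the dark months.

Plan on extracting the species twice. Transcripts unlike the reference never reach your bin, and the classifier treats them as unexpressed, so the database itself can decide whether winter looks heterotrophic.

1. Check Cryptomonas coverage in PhyloDB and EukProt, adding freshwater transcriptomes where needed. If both rely on the same source, their agreement tells you little.
2. Search each separately with identical settings. Best hits above 90% identity are a reasonable, unvalidated start.
3. Keep the model's Pfam features, fill absences with zeros and apply its training scaler. Classify only profiles passing its completeness rule.
4. Plot both series together, marking sparse winter bins separately from conflicting calls. Where they conflict, compare the contigs and features recovered.
5. Sum each bin's transcripts per million by KEGG pathway. Check even matching calls against photosynthesis, carbon fixation and catabolism, remembering that a starving alga also breaks down its reserves.

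Report a predicted winter shift only if it appears in both series and fits the pathways. Neither database is established as better. Uptake of labelled bacteria would test feeding directly.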